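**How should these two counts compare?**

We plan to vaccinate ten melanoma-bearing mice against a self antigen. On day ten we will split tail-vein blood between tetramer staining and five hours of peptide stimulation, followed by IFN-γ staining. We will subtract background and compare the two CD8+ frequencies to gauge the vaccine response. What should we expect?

**Best answer**

You are using a stain as a head count, which goes wrong if stressed cells stop displaying what it detects. That requires a sample containing cells altered enough to slip below the threshold.

T cells inside these melanomas can be in that state, probably because of low receptor density or affinity. Tetramer then finds fewer cells than IFN-γ staining, making the functional fraction look absurdly good.

But your cells come from the circulation, where this shortfall isn't seen in this model at this time. Expect broadly similar frequencies, with IFN-γ perhaps somewhat lower, since tumor-bearing animals can have partly impaired blood cells. Stain as usual, stimulate with about 1 µg/mL peptide, and compare the frequencies as planned.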